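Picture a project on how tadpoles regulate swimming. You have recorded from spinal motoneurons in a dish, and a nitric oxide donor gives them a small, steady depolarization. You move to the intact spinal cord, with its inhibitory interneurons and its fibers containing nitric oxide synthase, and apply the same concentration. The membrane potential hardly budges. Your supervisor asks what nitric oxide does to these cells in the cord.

Most of us would say that inhibition cancels the excitation, but that assumes the cord started without nitric oxide. Culturing took away the cell's chemical surroundings along with its synapses. In the cord, local release may already have pushed the response to its ceiling.

So turn off the supply and try again. Incubate some cords with synthase inhibitors and others with vehicle for equally long, extending the incubation until any recovery levels off. Give your original dose of donor, which needs no synthase. At fixed times, read the voltage between spikes and subtract the starting value.

If inhibited cords respond more like cultured cells than the controls do, you have evidence for saturation. The inhibitor or a scavenger should also lower the baseline. If nothing returns, consider incomplete block, poor penetration, culture artifacts, and those interneurons. Don't use cadmium to decide, because it can disrupt both nitric oxide production and the response itself.

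This idea rests on limited snail recordings, so your tadpoles need their own test.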